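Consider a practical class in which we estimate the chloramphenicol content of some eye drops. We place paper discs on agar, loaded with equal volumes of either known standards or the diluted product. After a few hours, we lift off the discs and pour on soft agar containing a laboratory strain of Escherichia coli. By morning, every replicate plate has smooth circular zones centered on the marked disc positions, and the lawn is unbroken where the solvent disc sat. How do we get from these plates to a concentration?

These zones arise because the drug passes from the paper into the agar and spreads outward, becoming more dilute with distance. It also diffuses up into the new layer, and the bacteria fail to grow wherever they meet enough of it. A larger dose puts that boundary farther out.

Before measuring, ask whether anything besides diffusion could have placed the boundary. Certain peptides enter agar so poorly that they seem to sit on top and get carried along when the second layer is poured. They can leave streaks and remote patches, whose position does not identify their source and whose size does not measure potency.

But our compound is chloramphenicol, a small molecule that diffuses readily, and it has had hours to move into the gel. It leaves no such surface deposit for the pour to sweep away. The centered circles agree with that, so we assign each zone to its disc and proceed normally.

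First, measure each zone twice, at right angles, and average the two diameters. Second, average the replicates for every standard and for the sample. Third, plot the standard diameters against the base-ten logarithm of concentration and fit the straight portion with d = a + b × log C, where d is diameter, C is concentration, a is the intercept, and b is the slope.

Fourth, check that the sample falls within that portion. If it does not, adjust its dilution and repeat. Fifth, calculate C = 10^((d − a)/b), and multiply by the dilution factor to obtain the concentration in the bottle.

Keep standards and sample on the same plates, because agar depth, inoculum, and timing all affect zone size. Our blank shows no inhibition by the solvent, so report the estimate together with its spread across plates.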